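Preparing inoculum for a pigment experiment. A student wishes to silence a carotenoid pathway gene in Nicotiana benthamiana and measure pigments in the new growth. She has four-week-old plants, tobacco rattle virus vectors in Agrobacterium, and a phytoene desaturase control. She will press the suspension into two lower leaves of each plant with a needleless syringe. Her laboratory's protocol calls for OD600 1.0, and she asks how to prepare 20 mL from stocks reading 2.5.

Before accepting a density, consider how the tissue meets the bacteria. When germinated seeds lie in suspension for many hours, OD600 1.0 can sharply reduce the proportion silenced, and it is sensible to begin near 0.4 and titrate. Here, established leaves receive a brief syringe infiltration. There is no prolonged seed exposure, and the customary density is being used for its intended purpose. The student should follow her protocol.

The stock volume equals the final volume multiplied by the target density and divided by the stock density. She therefore needs 20 × 1.0 / 2.5 = 8 mL of stock and 12 mL of infiltration buffer. Because this vector has two components carried in separate cultures, the 8 mL should consist of 4 mL of each.

She should infiltrate as planned, treating the empty-vector and phytoene desaturase controls at the same density. Bleaching should appear in the new leaves of the positive controls within about two to three weeks. She can then sample corresponding leaves from the experimental plants, confirm knockdown by RT-qPCR and measure the pigments.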